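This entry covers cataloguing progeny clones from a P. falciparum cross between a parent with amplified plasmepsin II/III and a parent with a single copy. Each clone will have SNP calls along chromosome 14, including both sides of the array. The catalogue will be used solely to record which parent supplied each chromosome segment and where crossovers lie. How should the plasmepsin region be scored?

Score it from the flanking SNPs, as you would any other region.

This locus needs extra work when the question is how dosage affects drug response. Progeny can carry the amplified parent's markers with fewer copies than that parent, so such projects count copies in each clone and test them within pfcrt genotypes. This catalogue records only ancestry. A segment comes from the same parent however many repeats it retains, and the markers identify that parent.

1. Select SNPs at which the parents have different, confidently called alleles. Sites shared by both parents cannot distinguish their contributions.

2. Keep sites in uniquely mapping, single-copy sequence, and apply the usual depth and quality filters. Misplaced reads and weak calls can imitate crossovers.

3. Set aside samples with mixed calls at many sites. Blood-stage parasites are haploid, so widespread mixed calls suggest that a sample contains more than one genotype.

4. Label each remaining allele by parent and join consecutive matching labels into blocks. Review isolated switches, since a run of agreeing SNPs is stronger evidence than one call.

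5. Record each crossover as the interval between the last informative SNP of one block and the first of the next. The markers cannot place it more precisely.

6. Compare the nearest reliable blocks on the two sides of the array, because together they bracket the region. If they come from different parents, enter a crossover in that interval. If they agree, assign the region to that parent and mark the clone's entry complete.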